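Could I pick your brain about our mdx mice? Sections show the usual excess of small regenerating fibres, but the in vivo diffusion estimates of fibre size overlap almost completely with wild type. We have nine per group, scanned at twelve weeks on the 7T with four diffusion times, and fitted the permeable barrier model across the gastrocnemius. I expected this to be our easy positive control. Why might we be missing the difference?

My best bet is that the two methods are averaging different things. Histology counts every fibre equally, whereas diffusion weights them by their water content, so a 15 µm fibre contributes a ninth of the signal of a 45 µm one. At twelve weeks, mdx muscle usually also contains hypertrophic fibres, which can cancel the effect of the small ones. The distribution broadens while the model's single size barely moves.

You can test this on your existing sections. For each mouse, calculate four times the total fibre area divided by the total fibre perimeter, which matches the model's usual definition of size from surface to volume ratio. If the groups overlap on that measure too, your MRI is probably right.

If they still separate, I would suspect the fit. Four diffusion times constrain size and permeability weakly, and leaky membranes, oedema and inflammation can offset the extra restriction from small fibres. Plot radial diffusivity against time for both groups. If the curves differ, fit each animal's regional average with D0 fixed to its own long-time axial diffusivity, scaled by the average ratio of D0 to axial diffusivity from free regional fits. The unscaled value may be too high, which shrinks sizes and the gap between groups. Then vary D0 by 10% to see whether the conclusion holds.

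If the curves overlap, look at your timing and sampling. The smallest fibres show much of their time dependence below about 20 ms, which stimulated echo protocols often miss. Try six or more times from roughly 10 to 400 ms in a few mice, using spin echo for the shortest, with matched echo times and full b-matrices. Regeneration is also patchy, so match your region to the sections and analyse areas bright on T2 separately.

For a dependable positive control, I would use about two weeks of unilateral denervation, with the other leg as reference, or compare young and adult wild types. Both shift the whole size distribution.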